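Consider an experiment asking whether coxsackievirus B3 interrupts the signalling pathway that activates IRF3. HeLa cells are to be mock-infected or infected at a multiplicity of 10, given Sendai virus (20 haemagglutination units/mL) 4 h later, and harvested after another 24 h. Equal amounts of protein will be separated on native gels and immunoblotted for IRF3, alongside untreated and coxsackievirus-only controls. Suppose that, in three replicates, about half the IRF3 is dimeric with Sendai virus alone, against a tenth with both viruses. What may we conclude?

The interpretation depends on the state of the cells at harvest, 28 hours after coxsackievirus infection. At a multiplicity of 10, virtually every HeLa cell is infected at the outset. The virus shuts down host translation within a few hours, completes its cycle in roughly six to eight, and should destroy most of the monolayer well before 28 hours. The comparison is therefore between living Sendai-infected cells and largely dead or dying doubly infected cells. Equal protein loading cannot correct this, and the coxsackievirus-only control does not show whether such cells could still respond. Destruction on this scale could readily explain a fivefold fall in the dimer fraction.

The stimulus may also differ. Sendai virus arrives as translational shutoff is taking hold, and its capped messages are vulnerable too. Poorer Sendai replication would supply less of the RNA that activates RIG-I, reducing dimerisation even with an intact pathway.

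The result thus shows only that less of the recovered IRF3 is dimeric after prolonged coinfection. It does not establish a specific interruption of signalling, although one may exist. A better test would use a stimulus that needs no replication, such as transfected poly(I:C), given about two to three hours after infection, with harvest by about six hours. Viability and total intact IRF3 should be checked at that time, and Sendai RNA measured if that virus is retained. Reduced dimerisation in intact, equally stimulated cells would then support a block in the pathway.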